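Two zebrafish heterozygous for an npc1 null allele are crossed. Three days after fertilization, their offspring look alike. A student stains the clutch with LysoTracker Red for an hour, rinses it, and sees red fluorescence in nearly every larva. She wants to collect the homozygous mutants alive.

**Why should she not pick the brightest larvae now?**

All genotypes take up dye, and mutants start only slightly brighter. She would collect many siblings.

**What should she do instead?**

She should leave the clutch in dye-free egg water for about two hours, dark and at 28.5°C, then keep larvae whose olfactory placodes remain bright. Mutants retain the dye while siblings fade.

**How can she tell whether it worked?**

Wild types stained alongside should have faded, and roughly a quarter of the clutch should still glow. Validation is limited, so she should genotype bright and dim samples.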